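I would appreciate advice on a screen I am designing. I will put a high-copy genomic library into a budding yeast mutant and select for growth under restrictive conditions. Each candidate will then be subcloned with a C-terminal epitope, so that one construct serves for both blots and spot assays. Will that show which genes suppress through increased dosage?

You need an untagged construct too. A truncated library gene can gain a vector-encoded tail, and a tag can mimic it, falsely confirming dosage suppression. This happens with Sgv1 in H3K36R yeast on caffeine, so check your genes.

Sequence both junctions and translate any frame entering the vector to its first stop. Clone the full-length, untagged gene, with its native promoter and 3′ UTR, into the same vector. Spot it alongside empty vector, the library plasmid and the tagged subclone. Credit extra wild-type protein only when the untagged gene rescues comparably.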